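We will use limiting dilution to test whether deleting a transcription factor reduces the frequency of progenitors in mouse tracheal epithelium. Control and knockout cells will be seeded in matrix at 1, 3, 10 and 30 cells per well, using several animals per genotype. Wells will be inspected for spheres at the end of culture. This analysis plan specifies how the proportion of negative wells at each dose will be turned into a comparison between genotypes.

A well without a visible sphere can still contain a small clone of colony-forming cells. If the deletion merely limits clone size, a dilution curve fitted to sphere counts will wrongly report fewer progenitors.

We will therefore define negative wells by replating. After inspection, every well at every dose will be dissociated separately into an adherent colony assay confirmed to support both genotypes. Sphere-free wells and small spheres will be transferred completely, and larger harvests diluted. Only wells giving no epithelial colonies will be negative.

Frequency, f, will be fitted from P(negative) = exp(−f × n), where n is cells seeded, allowing for variation between animals. Output, meaning colonies divided by fraction transferred, will have its own median and distribution, drawn from single-cell wells because higher doses can mix clones.

The undercount in this system is unknown, so we will tabulate sphere scores against colony scores by genotype. We will also refit with a threshold of several colonies to discount undivided founders. Conclusions will concern colony-forming potential after culture.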